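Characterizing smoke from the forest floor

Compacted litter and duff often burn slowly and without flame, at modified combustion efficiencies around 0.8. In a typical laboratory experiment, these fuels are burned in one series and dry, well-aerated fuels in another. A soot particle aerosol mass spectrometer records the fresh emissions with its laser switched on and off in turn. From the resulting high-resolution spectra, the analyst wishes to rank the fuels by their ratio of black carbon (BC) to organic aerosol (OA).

Most analysts begin by totaling every pure carbon ion. This works tolerably for flames, but for smoldering fuels roughly 90% of that total may be spurious, most likely formed by laser charring of organics. The excess begins at C₅⁺ and is greatest there, so even a five-ion total is unsafe. More careful peak fitting cannot help, because these really are carbon ions.

The sum should therefore end at C₄⁺ for all the fuels:

BC/OA = (C₁ + C₂ + C₃ + C₄)/(RIE × CE × OA).

Here the cluster signals are nitrate-equivalent masses, CE is collection efficiency, and RIE is the relative ionization efficiency determined for these four ions. C₁⁺ is inferred from C₃⁺ through the calibrant's ratio, and OA is measured in the same laser-on windows.

The rule rests on sparse data from a single instrument. Each laboratory should verify its ratios against thermal-optical elemental carbon divided by organic mass, taken as 1.8 times vapor-corrected organic carbon. Materials with genuine large clusters, such as fullerene-rich soot, need separate evaluation.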